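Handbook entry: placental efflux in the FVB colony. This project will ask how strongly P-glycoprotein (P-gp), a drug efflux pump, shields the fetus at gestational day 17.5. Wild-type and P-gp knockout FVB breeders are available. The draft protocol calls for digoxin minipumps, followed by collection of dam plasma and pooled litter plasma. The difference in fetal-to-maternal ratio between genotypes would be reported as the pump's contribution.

1. Replace digoxin with paclitaxel. In late-pregnant FVB mice, P-gp deletion hardly shifts digoxin's fetal ratio, despite raising its maternal brain-to-plasma ratio about fortyfold. Paclitaxel's fetal ratio rises seven- to eightfold at day 17.5, so the draft would undervalue a working placental pump.

2. Mate knockout females with knockout males, because the placental barrier carries the fetal genotype.

3. Time both groups for collection on day 17.5, because the signal and plasma protein binding vary with gestational age.

4. Dilute the Taxol formulation with water to 3.51 mM paclitaxel. Deliver it subcutaneously at 1.0 µL/h for the preceding 48 hours, so that concentrations are steady at sampling.

5. Use an assay that quantifies 0.2 ng/mL, since wild-type fetal plasma holds only a few percent of the maternal concentration.

6. Divide fetal by maternal concentration for each pregnancy. A low value alone does not demonstrate efflux, because even binding-corrected estimates remain below one in knockouts. Report the knockout ratio divided by the wild-type ratio as your measure of placental P-gp.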